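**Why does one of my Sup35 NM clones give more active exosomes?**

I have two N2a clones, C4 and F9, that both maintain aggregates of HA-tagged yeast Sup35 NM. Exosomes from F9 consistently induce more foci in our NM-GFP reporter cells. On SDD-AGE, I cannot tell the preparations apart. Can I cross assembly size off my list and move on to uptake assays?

Exosomes with indistinguishable SDD-AGE lanes can differ greatly in small oligomers, which that gel disrupts or resolves badly. Incubate NM-matched, detergent-free vesicles in PBS with 0.005% glutaraldehyde (15 minutes, 37°C), quench with Tris, and compare them on an anti-HA blot after SDS-PAGE. Include exosomes carrying only soluble NM, plus their parent lysate. The vesicles can smear even when the lysate doesn't, so a smear needn't mean aggregates. Small oligomers aren't proven to improve seeding, so also count particles in case F9 simply releases more.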